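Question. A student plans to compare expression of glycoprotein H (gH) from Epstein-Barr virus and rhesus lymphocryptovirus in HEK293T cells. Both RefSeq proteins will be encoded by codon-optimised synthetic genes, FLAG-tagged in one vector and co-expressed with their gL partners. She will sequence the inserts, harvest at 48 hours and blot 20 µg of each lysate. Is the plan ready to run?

Model answer. Each construct rests on a single database record, which also supplies the standard against which it is checked. Any mistake in such a record is copied faithfully and then passes inspection. If it keeps the reading frame, even the protein's length looks right.

Here the rhesus record is known to be faulty. Three extra bases near codon 614, probably an assembly error, add one residue and alter several others, removing a cysteine and introducing a proline. This version expresses very poorly. The student would see a faint rhesus band and, having matched everything else, wrongly report a species difference. Overall identity gives no warning, since five changes in 700 residues leave two versions over 99% identical.

The plan is therefore not ready. She should compare each reference, residue by residue, with an independently sequenced genome and several homologues, and order rhesus gH from the long-read resequenced version. To measure the error's effect, she should express both rhesus versions beside Epstein-Barr gH, each with gL, load equal total protein with a dilution series, and compare unsaturated bands normalised to total protein.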